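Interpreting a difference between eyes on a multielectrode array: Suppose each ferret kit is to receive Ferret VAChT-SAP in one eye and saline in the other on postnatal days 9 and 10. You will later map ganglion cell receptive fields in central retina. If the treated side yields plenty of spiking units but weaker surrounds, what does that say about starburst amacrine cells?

Plentiful units do not establish a selective lesion. In developing ferret retina, this immunotoxin depletes horizontal cells as severely as starburst cells, although its antibody stains selectively and most ganglion cells remain. Section both eyes, measure retinal thickness and count cell classes in every layer at matched eccentricity. Add calbindin and calretinin to ChAT, Brn3a and recoverin, scoring horizontal cells along the outer edge of the inner nuclear layer. Expect roughly nine in ten to be missing. Report the weaker surrounds as an effect of a treatment that broadly disrupts retinal circuitry.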